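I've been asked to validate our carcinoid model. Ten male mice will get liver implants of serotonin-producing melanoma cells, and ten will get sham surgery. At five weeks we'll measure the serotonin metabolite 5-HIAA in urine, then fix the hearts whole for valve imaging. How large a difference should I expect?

I'd be judging a substance by something that happens to it later. Whenever a signal needs an additional step, real activity can go unrecorded. Immunologists meet this when T cells recognise normal cells and release their granules, yet make almost no cytokine, probably because that takes stronger stimulation.

My additional step is conversion to 5-HIAA. Mice can also clear serotonin by glucuronidation, which may divert the excess. So 5-HIAA could sit near sham levels while the right heart valves thicken, and I'd discard a working model.

I'll make serotonin itself the primary readout. I'll collect each mouse's final 24 hours of urine, freeze it promptly, assay unconjugated serotonin by HPLC, and compare ln(serotonin/creatinine) with shams. Labs' results are mixed, so I'll run 5-HIAA alongside and plot both against tricuspid and pulmonary valve volumes.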